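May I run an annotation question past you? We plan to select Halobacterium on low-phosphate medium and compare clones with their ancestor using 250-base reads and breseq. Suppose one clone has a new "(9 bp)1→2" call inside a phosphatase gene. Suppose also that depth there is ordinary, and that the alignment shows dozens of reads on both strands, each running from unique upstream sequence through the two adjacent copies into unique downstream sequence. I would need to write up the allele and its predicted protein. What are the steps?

The usual approach is to read the call as nine added bases, and its weakness is that the notation alone does not prove that structure. In Halobacterium, a duplication call of about 8–11 bp can represent an insertion sequence of a kilobase or more. In those cases the element lies between the two copies of its target, so no 250-base read can contain both copies along with both flanks.

The reads you describe do contain all of that. Each comes from a single stretch of DNA and shows the copies side by side, leaving no room for an element. This is direct evidence, independent of how breseq maps repeated DNA or how the reference is annotated. You have a tandem duplication and can annotate it normally.

1. Record the replicon, the reference coordinates of the repeated segment and the gene's locus tag, and state that the ancestor has one copy.
2. Enter the mutation as a tandem duplication with a net gain of 9 bp, counting it as a single event among the clone's small insertions and deletions.
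3. Add the second copy to the reference coding sequence. Where several placements give the same sequence, use the same positioning convention as in the rest of your table.
4. Translate the edited gene on its coding strand. Nine bases preserve the reading frame and add three codons, and the translation gives you their meaning, including any codon formed at the junction.
5. Report the predicted protein change and its position, noting which annotated domain, if any, contains it.

In the manuscript, describe the allele as an in-frame 9 bp tandem duplication in the phosphatase gene, and cite the spanning reads as its support.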